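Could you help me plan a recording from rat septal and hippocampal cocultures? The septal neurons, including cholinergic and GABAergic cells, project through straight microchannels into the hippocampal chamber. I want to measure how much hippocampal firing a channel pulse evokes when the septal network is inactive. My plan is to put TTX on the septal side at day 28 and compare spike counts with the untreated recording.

Spend your first culture on choosing the blocker. In dense embryonic mouse hippocampal chips with asymmetric channels, upstream TTX wipes out most downstream responses without changing the spontaneous firing rate, probably because it blocks the channel axons. CPP plus CNQX preserves those responses and is the better bet there, though ages and readouts differ across that comparison. Your geometry is different, and glutamate antagonists may leave much of a septal network active.

Use the same stimulation at four successive stages: baseline, sham exchange, 50 µM CPP plus CNQX on the septal side, and finally 1 µM TTX on top. Maintain about 2 mm of extra fluid height on the hippocampal side, and let 20 minutes pass after handling. Tally network responses as well as spikes in the 10–300 ms window, and inspect septal firing throughout.

Hippocampal responses that fail only with TTX favor the antagonists. Failure under the antagonists suggests leakage or reliance on septal bursts. Commit to CPP plus CNQX only once it both quiets your septal chamber adequately and spares the hippocampal response.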